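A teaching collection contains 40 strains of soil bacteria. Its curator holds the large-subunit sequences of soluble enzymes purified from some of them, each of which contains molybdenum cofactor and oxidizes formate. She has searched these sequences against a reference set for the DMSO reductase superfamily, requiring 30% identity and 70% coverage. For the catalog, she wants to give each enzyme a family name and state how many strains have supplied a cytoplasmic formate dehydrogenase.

Most people would name each sequence after its best match, and here that is appropriate. The practice misleads when hits come from uncharacterized genes, because the cofactor-less complex I subunit NuoG can match formate dehydrogenase best even with NuoG among the references. Every such hit needs its metal-binding cysteine or selenocysteine checked. These sequences, however, belong to purified proteins that contain the cofactor and oxidize formate, so they cannot be NuoG. The curator should assign the best-matching families and count each contributing strain once.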